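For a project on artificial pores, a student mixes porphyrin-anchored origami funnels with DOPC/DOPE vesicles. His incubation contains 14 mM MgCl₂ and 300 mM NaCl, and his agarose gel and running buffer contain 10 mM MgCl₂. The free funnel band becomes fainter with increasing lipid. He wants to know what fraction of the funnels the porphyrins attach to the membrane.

Ordinarily, all band loss is credited to the anchors, but this also counts DNA that magnesium has bridged to lipid headgroups.

**1. Why might his NaCl fail to prevent this?**

Sodium disperses in the wells, where the sample meets magnesium from the running buffer. Adsorption can then return.

**2. What should he do instead?**

He should eliminate magnesium from the funnels, vesicles, gel and running buffer. Five 400 µL washes on a 100 kDa filter transfer the funnels into 50 mM HEPES, 500 mM NaCl, pH 7.6, where sodium can maintain folding. He then titrates in vesicles made in that buffer and runs ice-cooled 1.5% agarose in plain 0.5× TAE at 65 V for 90 minutes. Dividing each free-band intensity by the lipid-free value and subtracting from one gives the fraction bound.

**3. When can he believe the answer?**

Experience elsewhere is mixed, so he must confirm that the funnels look intact by microscopy, anchor-free funnels stay unshifted at the highest lipid concentration, and anchored ones shift progressively. Even then, demonstrating insertion requires dye influx or current recordings.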